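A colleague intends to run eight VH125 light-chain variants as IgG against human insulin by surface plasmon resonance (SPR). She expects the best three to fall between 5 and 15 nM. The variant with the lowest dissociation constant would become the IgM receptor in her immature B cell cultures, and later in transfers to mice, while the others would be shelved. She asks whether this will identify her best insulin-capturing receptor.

Closely spaced soluble affinities need not keep their order on B cells. In one VH125 pair, the antibody that appears about half as strong by SPR holds insulin some ten times longer on cells, with roughly fourfold the occupancy after low-nanomolar loading and washing. Her plan could therefore shelve the best receptor.

The SPR run is still useful for removing distant candidates. For the top three, her best bet is a direct comparison as membrane IgM, with a nonbinding control and a Fab stain to select equal receptor levels. She should titrate singly biotinylated insulin on ice and express background-subtracted signal as a fraction of saturation, then repeat with unlabeled insulin and a noncompeting antibody. Chasing labeled insulin with excess unlabeled insulin gives an exponential decay whose rate, koff, yields a half-life of 0.693/koff.

Before forecasting capture after transfer, she should verify the order at 37 °C with subnanomolar mouse insulin. I recommend keeping all three variants and selecting on cellular occupancy and retention.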